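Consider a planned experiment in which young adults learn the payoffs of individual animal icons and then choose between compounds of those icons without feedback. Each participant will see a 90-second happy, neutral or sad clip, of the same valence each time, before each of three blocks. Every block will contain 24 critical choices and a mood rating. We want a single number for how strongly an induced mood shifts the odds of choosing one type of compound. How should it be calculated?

Let g be 1, 0 or −1 for happy, neutral or sad, and let k = 0, 1, 2 index blocks. For participant i,

logit P(choice) = aᵢ + ck + dₖg.

With equal trial counts, pooling estimates approximately (d₀ + d₁ + d₂)/3, which matches d₀ when the effect is constant. Steady ratings seem to promise that, but they do not measure dₖ. In this task, clips keep shifting ratings while dₖ shrinks.

Writing dₖ = d₀λᵏ gives

pooled effect ≈ d₀(1 + λ + λ²)/3.

An illustrative λ of 0.5 leaves 58% of d₀. In practice, expect to lose roughly a third to a half. Because the rate is less certain than the decline, estimate it from the choices instead of applying a fixed correction.

One way is to fit λ and compare that model with λ = 1. More simply, approximate dₖ by b₁ + b₂k, which gives

logit P(choice) = aᵢ + ck + b₁g + b₂gk.

This is a mixed-effects logistic regression with group, block and their interaction. Fit it to all 72 choices per person, and report exp(b₁) as the initial odds ratio per mood step, with b₂ describing the fading.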